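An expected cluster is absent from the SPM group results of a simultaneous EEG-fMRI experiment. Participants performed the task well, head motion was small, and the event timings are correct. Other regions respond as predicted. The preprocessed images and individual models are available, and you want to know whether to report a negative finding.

Check that the region lies inside the group mask and every first-level mask, then compare any holes with the mean functional images and cable route. EEG equipment can darken tissue enough for SPM to discard it as non-brain. One affected participant is sufficient, and no p-value threshold recovers it.

If signal survives, multiply each participant's normalised, smoothed volumes by G / M, where M is their mean image and G averages everyone's M. Avoid near-zero denominators. Refit both levels and recheck the masks, since this correction has limited supporting evidence and leaves shared darkening untouched.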